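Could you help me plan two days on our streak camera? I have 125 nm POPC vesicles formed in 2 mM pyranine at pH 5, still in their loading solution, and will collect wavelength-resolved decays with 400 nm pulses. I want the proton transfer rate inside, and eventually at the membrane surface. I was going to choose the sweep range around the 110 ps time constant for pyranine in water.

Plan for roughly 200 ps, or 5 ns⁻¹, with a sweep covering several time constants. Trapping can nearly halve the rate, probably because the dye interacts with the abundant inner-leaflet lipid. Above all, gel-filter just before acquisition, or the loading solution will conceal any slowdown. Integrate 440–470 nm and fit the initial decay, including the camera response and allowing 2–12 ns⁻¹. My estimate is provisional, so also record free dye and unfiltered vesicles in matching buffer. For the surface work, obtain a lipid-tethered derivative, since trapped pyranine can miss interfacial changes altogether.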